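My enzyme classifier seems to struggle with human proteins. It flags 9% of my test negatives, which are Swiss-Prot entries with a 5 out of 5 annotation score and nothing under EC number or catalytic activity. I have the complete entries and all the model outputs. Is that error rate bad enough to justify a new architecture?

Nothing in your selection requires evidence of a noncatalytic role. Even top-scoring entries may describe catalysis only elsewhere, so some of that 9% could be correct calls.

Before rebuilding, hide the outputs and grade every negative from its name, family, Gene Ontology terms and cautions, checking first for pseudoenzymes, inhibitors and noncatalytic subunits. Separate explicit enzymes, likely enzymes, supported nonenzymes and uncertain cases, then compare their mean probabilities and call rates. Enrichment in the enzyme grades suggests label trouble. Judge your architecture on supported nonenzymes, both alone and pooled with uncertain cases.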